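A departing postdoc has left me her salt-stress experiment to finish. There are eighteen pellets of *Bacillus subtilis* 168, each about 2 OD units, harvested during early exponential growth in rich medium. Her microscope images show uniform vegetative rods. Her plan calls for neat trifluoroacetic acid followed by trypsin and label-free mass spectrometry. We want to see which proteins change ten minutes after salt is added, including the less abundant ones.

The obvious choice is to follow her acid protocol, and I see no reason to change it. I do remember that brief TFA treatment can give shallow coverage of *Staphylococcus aureus*, even when every cell is dead and the protein assay looks healthy. For that organism I would start with bead-beating, and for an untested one I would compare peptide identifications from both preparations.

Being Gram-positive does not in itself predict that problem, though. These are vegetative *Bacillus* cells, for which TFA is a good match for bead-beating, so I can proceed.

In the fume hood, I will give each pellet 50 µL of neat TFA, hold it at 55 °C for 5 minutes and neutralise it with 450 µL of 2 M Tris base. Equal protein amounts will then go through our usual reduction, alkylation, dilution, digestion and desalting. I will process salted and control samples side by side, inject matched peptide amounts in random order and test for abundance changes as she planned.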